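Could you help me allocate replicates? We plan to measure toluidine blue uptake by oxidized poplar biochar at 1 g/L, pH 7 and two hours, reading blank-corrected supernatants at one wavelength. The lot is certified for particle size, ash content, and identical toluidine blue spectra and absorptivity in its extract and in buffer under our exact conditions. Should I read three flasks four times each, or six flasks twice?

Replication helps only if standards in clean buffer represent liquid that has touched the sorbent. Anything a sample picks up can weaken its signal, and averaging won't remove that bias. Harshly oxidized biochar, even well washed, can release fragments that apparently bind dye and move its band about 35 nm to the red. A blank can't correct this, so uptake would probably be overstated, and percentages must wait until it is excluded.

Your certificate already excludes it. Both the spectrum and the response are unchanged for this lot, dye and procedure, which is the condition for using one wavelength.

Choose six independently weighed flasks, since rereading mostly measures the instrument's scatter. Average each pair of readings, calculate 100 × (C0 − Cf)/C0 from the dye-only control and residual concentrations, and report the mean and standard deviation of the six.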